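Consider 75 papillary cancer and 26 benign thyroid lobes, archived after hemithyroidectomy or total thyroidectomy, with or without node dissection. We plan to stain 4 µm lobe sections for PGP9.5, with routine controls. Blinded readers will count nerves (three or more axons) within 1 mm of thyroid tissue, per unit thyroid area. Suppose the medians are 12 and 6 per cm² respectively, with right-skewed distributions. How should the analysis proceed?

Let's draw a lobe section with a 1 mm band around it. Counting nerves per area works most naturally in comparably sampled solid tissue, where nerves are recognisable and the counted territory scales with the measured area. Thyroid largely fits. PGP9.5 can also stain C cells and some tumour cells, but requiring a bundle of three or more axons makes confusion unlikely.

Now we add the surgery. Could larger cancer operations simply collect more nerves? To explain our result, they would need to double the count per area inside our boundary. Total thyroidectomy adds the other lobe, and node dissection mostly adds tissue well outside the band. Each lobe is freed along much the same capsular plane in either operation. We might retain a little more rim in some cancers, but a doubling across the group is unlikely, and we can compare within operation type.

Next we look at the denominator. A lobe expanded by benign nodules has more area relative to its edge, which could dilute capsular nerves. For geometry alone to halve density, similarly shaped sections would need roughly four times the area, even with every nerve at the edge. Sections from routine blocks are unlikely to differ that much, although a smaller contribution is possible. We already measure area, so we can check this directly.

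We can therefore proceed with the ordinary comparison, using one density per patient. We report medians and interquartile ranges, compare the groups with a Mann–Whitney test, and give a bootstrap confidence interval for the twofold ratio of medians. As a supporting analysis, we fit a negative binomial model to the counts, with log thyroid area as an offset and operation type as a covariate, and check sensitivity to section size. We expect the difference to survive adjustment for surgery. If the interval excludes one, we conclude that cancer-bearing lobes have higher nerve density, about twice that of these benign lobes, without claiming that the cancer caused nerve growth.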